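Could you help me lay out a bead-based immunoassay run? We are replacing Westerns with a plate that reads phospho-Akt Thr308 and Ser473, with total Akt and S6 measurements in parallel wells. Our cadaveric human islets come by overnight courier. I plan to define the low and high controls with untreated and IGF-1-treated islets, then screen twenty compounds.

Human islets that have been isolated and transported are frequently IGF-1 resistant, even from donors without diabetes. Overactive mTOR/S6K1 contributes by suppressing IRS signaling, so your two controls could overlap on any instrument. Build the high control from IGF-1 plus MSDC-0160, which turns mTOR down.

1. Let the islets recover overnight in CMRL-1066 containing 10% serum and about 5 mM glucose. Allocate 150 per 1 mL well.
2. Assign wells to vehicle, IGF-1 (100 ng/mL), MSDC-0160 (10, 20 and 50 µM), and the combinations. Treat for 90 minutes at 37°C.
3. Rinse cold and sonicate in kit-compatible buffer with protease and phosphatase inhibitors.
4. Normalize each Akt site to total Akt, then to that donor's vehicle. Adopt the lowest combination dose that clearly exceeds vehicle and ligand alone at both sites.
5. Revisit the dose if phospho-S6 (Ser235/236)/total S6 has not fallen.

Experience elsewhere is inconsistent, so run a pilot plate that also includes a brief IGF-1 pulse after starvation. Screen your compounds with and without IGF-1, because sensitizers can look inactive alone.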